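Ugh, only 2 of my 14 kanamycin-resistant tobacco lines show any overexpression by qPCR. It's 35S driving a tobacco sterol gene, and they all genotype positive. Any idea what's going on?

My best bet is silencing or poorly expressed insertions, which are common with 35S driving a native gene. Two of 14 is on the low side, though, so check the assay before discarding anything. These are the causes I'd consider, likeliest first:

1. The transgene is silenced or in a poor location. Multicopy inserts are especially prone, and kanamycin resistance can survive. Total transcript below wild type suggests cosuppression of the native gene too. The fix is to screen more events and favor single-copy lines.

2. Native transcript is hiding the increase. Your primers may detect both of tobacco's homeologs, so modest transgene expression barely moves the total. Pair a gene primer with one in the transcribed part of the terminator, and compare leaves of the same age, since sterol genes tend to be more active in young tissue.

3. The genotyping is misleading. Primers within the gene can amplify the native copy, nptII primers miss truncated inserts, and leftover Agrobacterium can give positives in T0 plants. Amplify from 35S into the gene and from the gene into the terminator, with a vir gene control. T0 plants can also be chimeric, which testing T1 seedlings resolves.

4. High expression hampers regeneration, leaving you mostly weak lines. Suspect this if shoots were scarce or your two expressers look stunted, and switch to an inducible promoter.

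The quickest test is to run transgene-specific and native-specific qPCR on all 14 plus wild type, using DNase-treated RNA and no-RT controls, alongside the junction PCRs. A missing junction means a truncated or absent cassette. An intact cassette with little transcript means silencing or position effect, while clear transgene signal with an unchanged total suggests masking.

Meanwhile, self your two good lines, look for 3:1 segregation on 100 mg/L kanamycin, and recheck expression and sterols in the progeny. If you need a third line, start another 20 to 30 events now. Keep any cosuppressed plants, as they could be useful knockdowns.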